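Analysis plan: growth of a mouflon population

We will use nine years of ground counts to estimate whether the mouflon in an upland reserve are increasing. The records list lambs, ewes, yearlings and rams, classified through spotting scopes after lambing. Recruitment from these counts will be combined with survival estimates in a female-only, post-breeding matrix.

We will first compare recorded yearlings of each sex with half the preceding year's lambs times plausible survival, allowing for coverage. Desert bighorn surveys often list hardly any yearlings, probably because many pass for ewes. Whether mouflon counts share this problem needs checking. If they do, lambs per recorded ewe, applied only to adults, will understate recruitment.

Given a persistent shortfall, we will calculate R = lambs / (ewes + all yearlings). Female lambs will equal 0.5 × (R × adult females + 2R × yearling females). The doubled term lets yearling females represent both yearling sexes in the denominator. It is exact if those sexes enter equally and the modeled yearling share equals the surveyed share. We will use photographs to check that young males are included, and reduce the multiplier if many are classed as rams.

Because a gain in forecast accuracy has yet to be shown, projections will be compared with later abundance estimates. We will pool if yearlings persistently fall short, and otherwise apply ordinary lambs per ewe to breeding females alone.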